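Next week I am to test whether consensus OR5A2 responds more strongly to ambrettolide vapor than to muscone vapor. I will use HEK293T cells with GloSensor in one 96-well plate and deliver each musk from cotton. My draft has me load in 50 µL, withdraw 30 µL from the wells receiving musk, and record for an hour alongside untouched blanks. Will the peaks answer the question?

That 30 µL withdrawal is what needs attention. It leaves the stimulated cells under 20 µL, which will cost me something like two thirds of the ambrettolide peak. Shortening the path for a heavy musk sounds helpful, but I could end up mistaking a feeble trace for poor detection. The untouched blanks make it worse, since I would be correcting 20 µL wells with a background measured at 50 µL.

I am crossing that step out. After two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent, all wells keep their 50 µL. I will lodge a 7 mm cotton ball clear of the liquid, wait 20 minutes, and wet it with 150 µL of 100 µM aqueous musk. A few wells get forskolin on the cotton instead, which will reveal dripping because it cannot travel as vapor. I will read at five-second intervals for the hour and subtract the blanks point by point. Then I will compare the two musks with 50 µL in every well.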